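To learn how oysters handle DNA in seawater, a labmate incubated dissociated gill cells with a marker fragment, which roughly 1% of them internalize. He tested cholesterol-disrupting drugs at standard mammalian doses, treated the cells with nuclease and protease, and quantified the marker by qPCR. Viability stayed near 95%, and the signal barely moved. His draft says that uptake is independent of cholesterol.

That conclusion is premature. A flat signal could mean that uptake stopped while just 1% of cells became leaky and retained comparable DNA. Neither enzyme treatment nor 95% viability excludes this. He should titrate each drug on gill cells, adding an impermeant dye with fluorescent DNA, and accept only doses where newly leaky cells carry far less total DNA than the control's competent minority. Then he can repeat the qPCR. Evidence for this artifact is limited and comes from mouse cells, so he should also look for dye and DNA appearing together under the microscope.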